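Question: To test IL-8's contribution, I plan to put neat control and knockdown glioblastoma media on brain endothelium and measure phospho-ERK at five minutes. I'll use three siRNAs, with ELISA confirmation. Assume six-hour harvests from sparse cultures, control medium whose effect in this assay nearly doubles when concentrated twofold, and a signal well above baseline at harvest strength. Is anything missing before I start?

Best answer: Judging a partial loss at a single dose raises the question of headroom, because a response already at its limit can absorb a big reduction in stimulus. Male flies, for example, can keep completely rejecting another species' females despite a shifted preference, probably because plenty of deterrent cues remain. Potent tumour medium can similarly disguise an IL-8 knockdown, probably through saturation.

That requires the control response to be on or near its plateau. Yours nearly doubles with twice the input, so it sits on the rising part of the curve, where losing an important activator should lower the signal.

Go ahead with neat medium. Confirm depletion for each siRNA, completely replace the starvation medium with warmed control or knockdown medium, lyse at five minutes, and compare phospho-ERK across independent harvests.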